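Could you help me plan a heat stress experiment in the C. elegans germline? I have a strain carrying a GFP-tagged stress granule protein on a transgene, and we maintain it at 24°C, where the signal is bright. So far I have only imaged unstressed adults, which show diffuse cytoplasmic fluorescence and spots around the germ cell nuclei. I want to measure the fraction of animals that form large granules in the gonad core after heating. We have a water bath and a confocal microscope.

The most important change is to raise the worms at 20°C. Growing germline transgenics warm limits silencing, but rearing at 24°C nearly abolishes large heat-induced granules in the core. Oocyte granules still form and an hsp-16.2 reporter still turns on, so neither would warn you.

1. Confirm that your marker stays visible at 20°C. If it silences, use endogenously tagged TIAR-1 or stain for CGH-1.
2. Keep every group fed at 20°C from hatching, and log the actual incubator temperature. Do not count on briefly cooling your existing adults.
3. Pick mid-L4 larvae about two days after plating L1s, and give them another 18–20 hours at 20°C.
4. Submerge sealed, seeded plates in a 31°C bath for three hours. Leave matched controls at 20°C.
5. Image straight away, because the granules disperse over roughly four hours of recovery.
6. Score each core as having large, small or no granules, with size cutoffs taken from pilot images of heated and unheated worms raised at 20°C. Exclude the perinuclear P granules you already see, and record oocytes separately.

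Expect large core granules in most or all heated animals and in hardly any controls. If only the oocytes respond, check the rearing temperature before adding heat. Check the genotype too, since loss of tiar-1 gives that pattern with CGH-1 staining. If you must rear warm, expect fewer than one animal in ten to show large granules, and include a positive control raised at 20°C.

The evidence for this effect is narrow and its mechanism is unknown. It is not established for other stresses, somatic tissues or brief warming. You can check it in your strain by heating siblings raised at each temperature together. Finally, missing granules need not mean lost protection, so measure embryo viability directly if that interests you.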